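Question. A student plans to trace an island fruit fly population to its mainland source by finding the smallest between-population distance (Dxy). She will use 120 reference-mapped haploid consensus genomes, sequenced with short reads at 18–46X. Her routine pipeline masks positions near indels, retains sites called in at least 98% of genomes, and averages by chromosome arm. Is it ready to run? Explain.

Model answer. The pipeline discards part of the material and then describes the whole. Whenever the chance of removal depends on the quantity being measured, the remainder misleads. Rinsing salt from a soil fraction, for example, also carries off carbon, and unequally among soils, so both totals and comparisons shift.

Here the rinse is the 98% rule. Variable sites are the likeliest to lack calls, so it favours reference-like sequence and lowers Dxy. It can also obscure the fact that shallow genomes appear too close to others. She could therefore name the wrong source, and should revise the plan.

She should tolerate missing calls, scoring each pair over all sites called in both, and control depth by selecting genomes. She should plot depth against distance to a panel about equally related to all the populations, find the plateau, perhaps near 25X, and calculate Dxy from genomes above it. Shallower genomes belong only in comparisons matched for depth.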